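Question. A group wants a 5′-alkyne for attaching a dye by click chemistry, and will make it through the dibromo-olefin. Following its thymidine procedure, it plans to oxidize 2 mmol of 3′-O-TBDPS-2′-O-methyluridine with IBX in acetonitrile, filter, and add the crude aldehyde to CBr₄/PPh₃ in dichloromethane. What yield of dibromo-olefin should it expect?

Model answer. The procedure is being moved to a molecule with an extra ring substituent, and it creates a reactive group while another stays uncovered. A substituent can change a ring's preferred shape, letting two such groups meet before the intended reagent arrives.

Here the 2′-methoxy favors a C3′-endo sugar, which may bring the aldehyde within reach of the uracil. That explanation is unproven, but the reported outcome is very little olefin and a highly polar dead-end product. Almost nothing would be left for making the alkyne.

Unlike thymidine, this uridine needs N3 protected before oxidation. Mask the 5′-hydroxyl with dimethoxytrityl, then use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours. Detritylate, and only then oxidize and olefinate, expecting 50–55% over those last two steps.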